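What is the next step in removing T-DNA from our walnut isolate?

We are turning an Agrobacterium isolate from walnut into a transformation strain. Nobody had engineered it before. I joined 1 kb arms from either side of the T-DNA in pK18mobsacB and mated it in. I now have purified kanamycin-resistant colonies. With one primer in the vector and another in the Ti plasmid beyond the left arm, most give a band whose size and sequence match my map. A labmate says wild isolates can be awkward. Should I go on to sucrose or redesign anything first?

Best answer: Most people would go on to sucrose, and here that is right.

A redesign is warranted when a strain gives no first crossover with a non-replicating donor. Resistant colonies are then merely background, and counterselection has nothing to resolve. The remedy is a replicating donor with removable markers between the arms and sacB plus a second color on its backbone. Your sequenced product, however, joins the vector to Ti DNA outside the cloned arm. You already have integrants, so continue normally.

1. Freeze two or three independent, verified integrants.
2. Grow each overnight at 28°C in broth without antibiotics, allowing a second crossover to remove the vector.
3. Plate dilutions on M9 with 10% sucrose. Plate on a sucrose-free growth medium too, where you should see far more colonies if sacB is working.
4. Patch survivors with and without kanamycin. Keep the sensitive ones, since resistant survivors usually retain the vector with an inactive sacB.
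5. Run PCR with primers outside both arms. A deletion gives a product of about 2 kb, whereas the intact region is usually too long to amplify. The second crossover can also restore the original arrangement, so expect some wild type and start with a few dozen colonies.
6. Restreak the positives and confirm that an internal T-DNA target is absent, using the parent as a control. Check that a vir gene remains.
7. Sequence the genome to establish that all T-DNA is gone and the rest of the Ti plasmid is intact.
8. Inoculate a susceptible plant alongside the parent. Only the parent should produce galls.
9. Test DNA delivery separately with a reporter binary vector, because a strain that has lost transfer ability would also form no galls.

This route also gives you a scarless deletion, whereas the replicating design would cost another round of cloning and leave an FRT site.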